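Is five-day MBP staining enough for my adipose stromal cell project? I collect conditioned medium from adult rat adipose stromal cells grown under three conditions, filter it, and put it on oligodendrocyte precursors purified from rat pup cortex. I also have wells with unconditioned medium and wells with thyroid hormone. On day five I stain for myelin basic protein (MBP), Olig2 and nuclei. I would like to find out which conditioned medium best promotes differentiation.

The usual approach is to count MBP-positive cells, and its weakness is that it fails if the starting cells already carry the protein. That happens when adipose stromal cells are themselves being reprogrammed with Sox10 cocktails. They begin with detectable MBP, MOG, CNPase and O1, and Sox10 alone adds O4 without completing conversion. People doing that work should score branched cells positive for myelin-associated glycoprotein, after at least three to four weeks.

Your stromal cells only supply filtered medium, so they never reach the coverslip. The cells you stain are native precursors, which turn on MBP as they differentiate, normally within days. Your marker and endpoint are both appropriate.

For each well, calculate 100 × cells positive for both MBP and Olig2 / all Olig2-positive cells. Keep exposure and threshold constant, and count without knowing the treatment. Use unconditioned medium as the baseline for spontaneous differentiation and thyroid hormone to confirm that the precursors can respond. Repeat with separate cell preparations and medium batches, and give cell totals so that survival effects are visible.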